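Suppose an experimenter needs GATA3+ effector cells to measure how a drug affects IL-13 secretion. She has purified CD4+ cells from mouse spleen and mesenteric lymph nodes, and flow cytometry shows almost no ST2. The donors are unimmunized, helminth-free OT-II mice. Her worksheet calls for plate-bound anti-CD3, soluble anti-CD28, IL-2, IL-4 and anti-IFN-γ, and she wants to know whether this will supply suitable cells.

A culture must supply whichever signals its cells have yet to receive. After helminth infection, priming is complete, so IL-2 and IL-33 suffice for ST2+ tissue-resident-like cells, and further CD3/CD28 stimulation diminishes their proportion and total despite IL-33. These donors, however, have met neither worms nor their cognate antigen, so their cells are largely naive. Activation therefore requires CD3 and CD28 signals, GATA3 induction calls for IL-4, and blocking IFN-γ limits Th1 differentiation. With IL-2 for growth, this reproduces her worksheet, which she should follow to obtain conventional Th2 effectors.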